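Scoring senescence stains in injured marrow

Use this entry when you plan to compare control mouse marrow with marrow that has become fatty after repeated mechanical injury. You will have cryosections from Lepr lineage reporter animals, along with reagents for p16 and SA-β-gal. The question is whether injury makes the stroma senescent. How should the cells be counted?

The fat matters here, because adipocytes formed from stroma keep the reporter and can carry most of the staining.

1. Combine each marker with perilipin and LepR antibodies, since the reporter shows only ancestry.
2. Tally adipocytes and perilipin-negative, LepR-positive stroma separately, since pooling hides the source.
3. Compare injured and control fractions with adipocytes excluded, to see whether any increase survives.
4. Call an increase that disappears adipocyte-associated. If it persists in stroma, require agreement from an arrest or DNA damage marker before reporting stromal senescence.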